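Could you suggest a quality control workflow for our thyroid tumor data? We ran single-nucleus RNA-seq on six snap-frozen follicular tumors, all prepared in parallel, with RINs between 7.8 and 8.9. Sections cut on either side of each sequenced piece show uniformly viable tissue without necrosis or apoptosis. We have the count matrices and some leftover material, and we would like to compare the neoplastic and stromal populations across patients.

The main choice is the mitochondrial cutoff. It needs loosening when a tumor was dying inside the patient, because real malignant populations can then carry high mitochondrial fractions. Your flanking sections show viable tissue throughout, so the conventional strict filter is appropriate. Mitochondria-rich profiles in your libraries most likely reflect cytoplasmic carryover or damage during preparation.

1. Use all six blocks, since each exceeds the preferred RIN of 7.
2. Correct ambient RNA and remove doublets separately for each library.
3. Begin by requiring around 500 UMIs and 300 genes per nucleus. Plot both distributions and move the floors if necessary, taking care over lymphocytes, which contain little RNA.
4. Obtain the mitochondrial percentage as 100 × mitochondrial UMIs / total UMIs, and remove nuclei above about 5%. Record the losses by sample. If one library loses far more than the others, review its lysis and washes, and consider preparing it again.
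5. Normalize with SCTransform, run principal component analysis and cluster.
6. Annotate thyroid epithelial, endothelial, fibroblast and immune populations using lineage markers, and examine proliferation markers. Inferred copy number can help identify neoplastic cells, although some follicular tumors have few such changes.
7. Remove any remaining clusters that have low complexity and no identifiable lineage, then recluster.
8. View the data before integrating, because tumor cells often separate by patient for biological reasons. Parallel preparation makes a large batch effect less likely. If you need a direct test, run a library pooling two patients alongside a library from one of them, and assign nuclei by genotype. Grouping by patient rather than library means you can leave the data unintegrated. Revisit that decision if you add later runs.

You can then compare composition and expression within each cell type, treating the patient as the unit of replication.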